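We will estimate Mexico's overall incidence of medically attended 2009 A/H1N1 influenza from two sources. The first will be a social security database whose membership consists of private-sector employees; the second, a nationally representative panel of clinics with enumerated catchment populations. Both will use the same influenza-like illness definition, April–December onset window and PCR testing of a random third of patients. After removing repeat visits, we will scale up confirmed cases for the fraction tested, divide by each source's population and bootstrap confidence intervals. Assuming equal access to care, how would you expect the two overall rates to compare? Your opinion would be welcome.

I'll picture what the virus meets as it moves through Mexico in 2009. In a classroom, it finds children with almost no cross-reactive antibody who spend hours close together, and it spreads readily. In a workplace, it finds adults with fewer close contacts and somewhat more immunity. Among the elderly, it often meets antibodies raised against related viruses decades earlier. Its success depends strongly on age, and a database of employees leaves out nearly all the children.

Could losing the lightly affected elderly offset that? Roughly 30% of Mexicans were under 15 and only about 6% were 65 or older, so I doubt it. If I set the working-age rate at 1, the children's at roughly 2 to 3 and the elderly's at 0.3, the national average is about 1.3 to 1.6. For the sources to agree, children would need a rate barely above that of adults, which doesn't fit this pandemic. Equal access to care doesn't remove the difference, and bootstrapping only describes sampling error around each population's own rate.

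I also consider the virus's state when it is sampled. Shedding falls over several days, and its RNA can degrade during a warm journey to the laboratory, so some infections will be missed. With similar presentation times and handling, that should affect both sources about equally. Children's longer shedding would, if anything, widen the gap. Scaling up a random third adds noise but no systematic difference.

I expect the social security rate to be lower, at roughly 60–80% of the panel's, and I would use the panel for the national estimate. I would compare the sources within shared age bands, where they should agree much better. Age standardisation cannot supply the missing children, so their rates must come from the panel or from records of insured dependants, if those are available.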